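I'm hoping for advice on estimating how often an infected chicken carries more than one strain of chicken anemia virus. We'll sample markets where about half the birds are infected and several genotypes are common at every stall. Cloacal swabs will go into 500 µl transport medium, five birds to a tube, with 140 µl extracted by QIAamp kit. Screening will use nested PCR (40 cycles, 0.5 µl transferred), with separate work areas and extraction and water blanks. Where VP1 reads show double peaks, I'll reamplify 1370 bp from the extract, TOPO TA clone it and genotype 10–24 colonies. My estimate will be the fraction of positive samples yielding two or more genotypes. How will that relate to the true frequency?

Let's start with what cloning tells us: which genotypes were in the tube. Reading that as coinfection relies on the tube representing one host, and ours holds five birds. With half infected independently, 1 tube in 32 has no infected bird, 5 have one, and 26 have two or more. So about 84% of positive tubes contain virus from several birds.

Now let's suppose no bird is ever coinfected and three genotypes are equally common. We would still have multiple genotypes in roughly 70% of positive tubes. Unequal viral loads would hide some, since double peaks need a minor variant at roughly 15–20% and 10–24 colonies can miss rare ones. That also hides real coinfections, but we can't expect these opposing errors to cancel.

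Could nested PCR carryover create mixtures too? It could, but we have separate areas and blanks, and we clone from a fresh amplification of the extract, so contamination of the screen would not normally reach the colonies. With clean blanks, it should be minor beside pooling.

So our estimate measures mixed pools and will probably greatly overstate coinfection, coming out high even if the true frequency is zero. We should collect and extract one swab per bird, or retain individual swabs and retest every bird from positive pools. At this prevalence about 97% of pools are positive, so pooling saves nothing. We then report birds with two or more confirmed genotypes divided by infected birds, recognising that this will miss some low-abundance strains.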